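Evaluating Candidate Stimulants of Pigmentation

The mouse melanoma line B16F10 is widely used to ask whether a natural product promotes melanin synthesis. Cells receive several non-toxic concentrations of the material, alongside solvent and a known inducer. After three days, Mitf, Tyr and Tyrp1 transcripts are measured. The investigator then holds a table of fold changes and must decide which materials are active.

Test each material both with and without an αMSH concentration too low to act by itself. Start near 0.2 nM, verify that this leaves the cells at baseline, and measure the combination against the hormone alone.

In skin, keratinocytes provide such signals. Without them, a substance that strengthens the response may leave all three genes unchanged, even while the known inducer succeeds. Restoring the input, with this priming dose or through keratinocyte co-culture, should therefore precede any verdict of inactivity. Evidence for the approach is limited, and the paired wells show whether it matters for a given material.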